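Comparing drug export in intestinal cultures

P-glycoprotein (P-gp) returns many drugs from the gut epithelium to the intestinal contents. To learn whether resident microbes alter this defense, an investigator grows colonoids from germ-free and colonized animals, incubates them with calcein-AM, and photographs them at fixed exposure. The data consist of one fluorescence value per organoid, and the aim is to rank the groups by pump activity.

These values cannot supply that ranking. P-gp removes calcein-AM, but esterases make it fluorescent, and colonization can induce intestinal carboxylesterases strongly while also raising P-gp. Brightness and pumping can thus increase together. Moreover, a conventional colonoid has its apical surface inward, so exported substrate remains inside the photographed object.

An inhibitor control does not necessarily resolve the ambiguity. If h, p and d are rate constants for hydrolysis, pumping and passive escape, a simple model makes brightness proportional to h/(h + p + d). The inhibited-to-vehicle ratio is 1 + p/(h + d). Increasing h imitates weaker pumping in both expressions, and drops out of the ratio only when it is much smaller than d.

A sound comparison has five steps, of which the third is decisive.

1. Measure esterase and P-gp expression in the cultures, since passaging may erase tissue differences. Determine initial lysate hydrolysis rates per unit protein, using them to detect confounding and never as simple divisors.
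2. Locate P-gp relative to an apical marker. Prepare monolayers on permeable inserts and verify each group's barrier.
3. Choose a substrate requiring no activation, such as digoxin or rhodamine 123. Follow transport in each direction, with and without tariquidar, which is more selective than cyclosporine A.
4. Calculate permeability as (dQ/dt)/(A × C0), where dQ/dt is the linear transport rate, A the membrane area and C0 the initial donor concentration. Divide basolateral-to-apical by apical-to-basolateral permeability. Inhibition should bring this efflux ratio toward one.
5. Compare inhibitor-sensitive efflux, keeping animals separate, and investigate any conflict with apical P-gp abundance.

Where organoids must remain intact, measure inhibitor-sensitive rhodamine 123 accumulation in the lumen relative to the epithelium. Where only calcein images exist, state that they cannot separate hydrolysis from efflux. Evidence that esterases actually cause such brightness differences is limited, which makes the first step worth doing.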